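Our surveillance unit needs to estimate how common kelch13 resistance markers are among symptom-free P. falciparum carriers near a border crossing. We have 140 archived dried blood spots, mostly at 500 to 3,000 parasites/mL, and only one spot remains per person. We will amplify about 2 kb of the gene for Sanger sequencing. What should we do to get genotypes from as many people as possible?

The number of genotypes depends heavily on lysis, so give it two hours and then stop. This long amplicon benefits from the second hour, but overnight treatment in guanidine thiocyanate at 65 °C can leave sparse parasite DNA undetectable. Human DNA recovery may improve meanwhile, leading you to blame the primers after your only spots are gone.

Shake the spots at 65 °C in 3 M guanidine thiocyanate, 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris, pH 6.0–6.5. Bind to silica, wash and elute at once. Start only batches you can finish that day, each with a blank and a low-density positive spot.

This approach has had little field validation, so rehearse on at least three expendable low-density spots with duplicate reactions. Check parasite 18S Ct and then the full kelch13 product, because a short target cannot guarantee a long one. Expect some failures near 500 parasites/mL. Calculate marker frequency among successfully genotyped samples, and report failures separately, never as wild type.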